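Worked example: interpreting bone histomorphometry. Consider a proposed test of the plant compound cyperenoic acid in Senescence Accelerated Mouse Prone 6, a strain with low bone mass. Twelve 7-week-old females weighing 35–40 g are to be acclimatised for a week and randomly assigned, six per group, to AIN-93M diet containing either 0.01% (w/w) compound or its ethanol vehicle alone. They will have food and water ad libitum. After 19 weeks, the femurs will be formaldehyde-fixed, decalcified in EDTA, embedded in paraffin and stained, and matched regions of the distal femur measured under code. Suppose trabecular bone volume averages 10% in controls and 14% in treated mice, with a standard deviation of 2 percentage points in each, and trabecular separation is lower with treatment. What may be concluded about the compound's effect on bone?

Consider what these mice experience. From eight to 27 weeks of age, they take in a little compound with every meal, without gavage or injection. Assuming roughly 4 g of food a day, that is about 0.4 mg, or roughly 10 mg/kg daily. Controls get the same diet and vehicle, so handling and any residual ethanol are matched.

The compound could alter the taste of the food or the animals' appetite, changing bone through nutrition or loading. To account for a 40% relative gain in trabecular volume, however, that would probably require a large, sustained difference in intake or weight. At 0.01% the compound displaces no meaningful nutrients, and food aversion would more likely reduce bone than increase it. Routine weights would reveal a change of the necessary size, and I would not expect one.

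The mice also pass through late growth to around peak bone mass, and this strain's deficit largely reflects poor bone formation. More bone at the end could therefore mean more was gained or less was lost. That limits the explanation without weakening the comparison. After collection, fixation and EDTA decalcification preserve the trabecular outlines, and any shrinkage should affect both groups similarly.

You may conclude that dietary cyperenoic acid increased distal femoral trabecular bone volume in female SAMP6 mice relative to vehicle, by 4 percentage points, or 40%. The standard error of the difference is about 1.15 points, giving a 95% confidence interval of about 1.4 to 6.6 points and a p value near 0.006. The lower trabecular separation agrees with this, although it is a related measurement from the same sections. Whether the compound suppresses resorption, promotes formation or makes the bone stronger would need cell counts, turnover measurements and mechanical testing.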